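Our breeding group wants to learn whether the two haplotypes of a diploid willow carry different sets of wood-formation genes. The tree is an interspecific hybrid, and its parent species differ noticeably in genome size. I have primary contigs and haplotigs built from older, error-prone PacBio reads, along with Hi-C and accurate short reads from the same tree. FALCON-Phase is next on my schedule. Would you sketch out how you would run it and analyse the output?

Make placement keep every placed haplotig whole. In the script that turns alignment coordinates into placements, write zero as the haplotig start and its full length as the end, while leaving its location on the primary to the alignment. Otherwise, mincing discards whatever lies beyond the outermost match. In a hybrid, that could be tens of megabases, including the very genes you want.

Before running it, take a Merqury baseline. Clean the assembly with purge_dups using cutoffs from your depth histogram, purge the haplotigs again, name them after their primaries, and record length and completeness.

After mincing, reconcile the total length with the input, allowing for unplaced haplotigs. If your unmodified version loses little, you can omit the edit. Then map Hi-C, phase, and rerun Merqury on the combined phases. Few extra k-mers should go missing at half the homozygous depth. Check each phase for duplicated k-mers and BUSCOs too.

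Annotate the pseudohaplotypes, but measure differences by aligning unzip-style haplotigs to the phased primaries, as copied sequence makes pseudohaplotypes misleadingly alike. The edit has had little testing and does not guarantee correct phasing of the ends, so verify key genes with depth and junction-spanning reads.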